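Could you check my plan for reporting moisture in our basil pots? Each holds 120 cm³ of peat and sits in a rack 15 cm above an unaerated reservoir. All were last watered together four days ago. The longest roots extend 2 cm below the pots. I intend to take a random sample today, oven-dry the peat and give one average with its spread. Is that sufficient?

Yes, that plan suits your setup. Suspended pots need sorting into groups when some have roots bundled across a short gap into the solution, because even three such roots can wick peat to over 70% water by volume. Your longest roots end 13 cm above the liquid, so none can carry solution upward.

Choose pots at random, remove the plants and weigh the peat promptly. Dry it to constant weight, then calculate percent water as 100 × grams lost / 120. Give the mean, standard deviation and sample size, along with the time since watering.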